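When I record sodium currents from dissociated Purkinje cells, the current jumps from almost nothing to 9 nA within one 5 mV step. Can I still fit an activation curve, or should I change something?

Don't fit that curve, because the jump almost certainly means you have lost voltage control. Real activation is graded over roughly 30 mV. At 9 nA, even 2 MΩ of uncompensated series resistance gives an 18 mV error, so opening channels depolarize the cell and recruit the rest. Both the midpoint and slope would be wrong, and offline correction cannot rescue them.

The most useful change is to shrink the current. Lower external sodium to about 25 to 50 mM, replacing it with TEA-Cl or NMDG, and go lower if needed to get peaks of 1 to 2 nA. Use a cesium internal, block calcium channels with about 0.3 mM cadmium, and recalculate the sodium reversal potential. If you need physiological sodium, a few nanomolar to 10 nM TTX will reduce the current instead. Recording at room temperature also helps by slowing the kinetics.

Then improve access. Use 1 to 2 MΩ pipettes, wrapped or coated to reduce capacitance, aim for a series resistance below 4 MΩ, and compensate by 80 to 90%. Multiply peak current by the remaining resistance and accept only cells with errors under about 5 mV, ideally under 3. For example, 2 nA through 4 MΩ at 80% compensation gives 1.6 mV.

If the jump survives small currents and good access, suspect an axon stump firing outside your clamp. The giveaway is a delayed, all-or-none spike or a notch on the rising phase. Choose cells with shorter stumps, or use a brief prepulse to inactivate the axonal channels just before the test step.

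Once currents grow smoothly, step from about minus 90 mV in 5 mV increments, convert peaks to conductance and fit a Boltzmann. Expect a slope factor around 5 to 7 mV, and be suspicious below 4. Run the protocol at a consistent time after break-in, since gating drifts negative, and check that cells with bigger currents don't have more negative midpoints.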